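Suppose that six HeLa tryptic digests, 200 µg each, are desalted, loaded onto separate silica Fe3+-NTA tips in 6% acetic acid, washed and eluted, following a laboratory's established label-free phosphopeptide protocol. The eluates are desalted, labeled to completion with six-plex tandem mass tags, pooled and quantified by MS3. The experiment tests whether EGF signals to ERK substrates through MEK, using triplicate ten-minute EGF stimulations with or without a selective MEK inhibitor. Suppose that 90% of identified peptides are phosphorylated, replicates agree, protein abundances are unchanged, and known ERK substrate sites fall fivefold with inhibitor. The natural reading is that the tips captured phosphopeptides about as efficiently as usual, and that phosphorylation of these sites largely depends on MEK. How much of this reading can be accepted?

The claim about capture depends on what the peptides were like when they met the iron. Tandem mass tags add bulk and alter peptide chemistry, so a label-free protocol might not transfer to tagged material. Here, however, labeling follows elution. The tips received ordinary desalted tryptic peptides in the established loading solution, where the acid suppresses carboxylate binding while phosphate still coordinates iron. Nothing described gives them a reason to behave differently.

The 90% figure cannot itself establish this, because it measures selectivity, and a tip could lose much of its phosphopeptide load while yielding a clean eluate. Usual recovery is therefore an expectation based on unchanged chemistry.

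After elution, very hydrophilic phosphopeptides could escape during desalting, but that would chiefly remove the same sequences from all six samples, reducing coverage without creating a treatment effect. Because pooling comes late, unequal recovery between tips would pass directly into the ratios. Yet random losses would scatter the triplicates, which agree, and a strong inhibitor-specific loss has no evident mechanism in otherwise nearly identical digests. Complete labeling removes unequal tagging as an explanation. At the readout, any co-isolation surviving MS3 would tend to compress the ratios, making fivefold an underestimate.

Biologically, the sites could appear to fall because their proteins disappeared, but abundances are unchanged. The inhibitor is selective, and the affected sites lie downstream of its target. A fivefold fall means that about 80% of their phosphorylation in stimulated cells requires MEK activity. The comparison does not separate basal from EGF-induced phosphorylation, but the stated reading does not require that distinction.

I would accept the reading without further experiments. Capture was probably about as efficient as usual, although recovery was not measured, and phosphorylation of these sites in EGF-stimulated cells largely depends on MEK.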